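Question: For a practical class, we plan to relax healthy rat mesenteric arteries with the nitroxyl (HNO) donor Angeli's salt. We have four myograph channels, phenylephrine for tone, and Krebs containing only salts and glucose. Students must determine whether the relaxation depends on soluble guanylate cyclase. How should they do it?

Best answer: A reactive donor in buffer with uncontrolled trace metals raises the possibility that the tissue receives a different molecule from the one released. That misleads when a test has to tell the two apart. Cysteine scavenging is such a test: without EDTA it can miss Angeli's salt in these arteries, probably because copper oxidises HNO to nitric oxide.

Your question, however, concerns an enzyme through which both species act. Whether none, some or all of the HNO is converted, you will still learn whether the relaxation needs that enzyme.

Keep your Krebs and use the cyclase inhibitor ODQ. Incubate paired rings with 10 µM ODQ or vehicle for about 30 minutes, preconstrict to similar tone, and record full curves. A rightward shift or a lower maximum indicates that guanylate cyclase contributes to the relaxation.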